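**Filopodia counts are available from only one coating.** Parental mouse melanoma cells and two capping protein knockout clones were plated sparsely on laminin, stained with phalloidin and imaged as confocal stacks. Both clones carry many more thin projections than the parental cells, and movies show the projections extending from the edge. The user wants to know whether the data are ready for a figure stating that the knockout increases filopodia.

**Diagnosis.** A single coating causes trouble when a strongly adhesive surface conceals an increase. Fibroblasts lacking capping protein, for example, can fill with stress fibers and large focal adhesions on fibronectin while showing no extra filopodia. Such a negative result needs checking on bare glass or poly-L-lysine.

Here, both clones already show the increase. Laminin has evidently not concealed it, and the outward growth in the movies distinguishes these projections from retraction fibers. No additional coating is needed for this claim.

**Action.** Finish the ordinary analysis. Check the stacks for saturation, because knockouts can contain several times more filamentous actin. Project the stacks so that raised filopodia are included, then count filopodia per cell and measure each from the cell edge to its tip. Subtract the parental mean from the mean of each clone, and give the uncertainty across independent platings.

**Reporting.** State that capping protein knockout increases filopodia in these melanoma cells on laminin, and show the two clones separately.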